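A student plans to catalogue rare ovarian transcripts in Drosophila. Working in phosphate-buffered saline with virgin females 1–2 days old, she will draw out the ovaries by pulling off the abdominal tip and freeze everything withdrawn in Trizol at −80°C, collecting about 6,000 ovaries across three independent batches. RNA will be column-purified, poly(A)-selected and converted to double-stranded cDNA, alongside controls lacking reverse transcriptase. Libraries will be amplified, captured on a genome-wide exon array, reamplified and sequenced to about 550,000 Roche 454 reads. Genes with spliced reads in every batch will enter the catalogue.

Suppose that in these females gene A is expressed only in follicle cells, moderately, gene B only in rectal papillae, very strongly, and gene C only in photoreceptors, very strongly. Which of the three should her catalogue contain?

Let's follow what comes out with the abdominal tip. The oviduct ends there, but so does the hindgut, so pulling usually brings the rectum and its papillae along with the ovaries. She freezes everything withdrawn, so we should expect rectal RNA in every batch.

Would there be enough? Young virgin ovaries are still small. If, roughly, papillae supply 0.1–1% of the mRNA and B makes up 1–5% of theirs, we get about 5–275 reads out of 550,000 before any enrichment. Exon capture tends to favour rare transcripts as abundant ones saturate their probes, making detection in each batch likelier still.

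Her filters won't remove B. Spliced reads and controls lacking reverse transcriptase guard against genomic DNA, whereas B is real, spliced mRNA brought in by the same dissection each time. Could C arrive similarly? The eyes are at the other end of the fly, so we have no comparable route.

A true ovarian catalogue should contain only A, but we should expect hers to contain A and B, with C absent and B masquerading as a rare ovarian transcript. She should cut the ovaries free of gut and terminal tissues, rinse them before freezing, and check hindgut markers, confirming doubtful candidates by in situ hybridization.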